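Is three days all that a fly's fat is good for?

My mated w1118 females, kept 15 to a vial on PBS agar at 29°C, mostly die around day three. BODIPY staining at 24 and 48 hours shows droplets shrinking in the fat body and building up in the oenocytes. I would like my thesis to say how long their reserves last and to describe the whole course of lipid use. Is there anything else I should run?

Repeat it on 2% agar with the holidic diet's salts, metals and buffer. One litre needs 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O, 1 mg MnCl₂·4H₂O, 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Flies on PBS can die before their fuel runs out, even while droplets shrink. With minerals, the longest survivors may approach ten days. Stain through day seven or beyond, because the oenocyte buildup later reverses. This isn't widely replicated, so compare both media yourself.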